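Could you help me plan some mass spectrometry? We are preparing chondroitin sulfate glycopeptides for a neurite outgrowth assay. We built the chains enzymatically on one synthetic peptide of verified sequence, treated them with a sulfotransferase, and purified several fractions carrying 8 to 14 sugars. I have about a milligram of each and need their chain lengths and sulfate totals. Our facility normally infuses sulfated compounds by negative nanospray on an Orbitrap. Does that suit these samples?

Yes, use the facility's routine. Negative mode becomes a handicap when you must identify unknown peptides in a scarce digest, because it sequences them poorly and polarity switching uses up scan time. In that situation I would run positive only, taking peptides from HCD and sulfate totals from precursors, which appear to survive gentle ionization largely intact. Your fractions all share one verified peptide, so you have nothing to sequence, and you have plenty of material.

Desalt each fraction and infuse it under mild negative-mode conditions. Collect high-resolution survey spectra and convert each isotope envelope to a neutral monoisotopic mass, watching for sodium and potassium adducts. Subtract the known peptide, then fit the remainder to the sugars your synthesis could have installed, plus 79.9568 Da per sulfate. Your chains have not been cut with a lyase, so use ordinary saturated sugar masses.

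Check that the assignments agree across charge states. Also lower the source energy once and confirm that the distribution stays steady. If it does, report those lengths and totals. You have no need for an additional positive-mode run.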